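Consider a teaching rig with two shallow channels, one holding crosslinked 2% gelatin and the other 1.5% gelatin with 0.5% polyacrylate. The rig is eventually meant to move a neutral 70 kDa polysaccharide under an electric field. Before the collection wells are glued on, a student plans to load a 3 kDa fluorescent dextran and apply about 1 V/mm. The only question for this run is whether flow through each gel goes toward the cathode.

Use the 3 kDa dextran alone, as planned. Load it into both channels and record where the dye lies. Follow it with the field on, then for an equal time with the field off, so that you can tell directed movement from diffusion. A shift toward the negative electrode that appears only under the field answers the question.

Tracer size becomes a concern when speeds are compared. In plain dilute gelatin, a 70 kDa dextran tends to travel about half as fast as a 3 kDa one, whereas in the polyacrylate blend it travels about one and a half times as fast. A small dye can thus understate the blend's advantage for large cargo about threefold. Laboratories differ in their results on this, so anyone carrying a speed ratio across sizes should first check both sizes together in their own gels.

This run, however, asks only for a direction. In these gels, size changes how quickly the dextran moves but not which way it goes, so a second size would add nothing. Confirm cathodeward movement with the small dye, and attach the wells at that end.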